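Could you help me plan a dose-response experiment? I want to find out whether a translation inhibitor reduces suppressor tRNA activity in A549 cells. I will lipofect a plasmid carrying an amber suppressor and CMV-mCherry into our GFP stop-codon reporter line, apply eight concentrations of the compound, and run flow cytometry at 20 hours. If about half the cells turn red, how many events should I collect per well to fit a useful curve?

Base that number on how many untreated cells turn green, because the red count could badly overstate it. In lipofected A549 cells, a Pol II cassette such as CMV-mCherry on a suppressor tRNA plasmid sharply lowers the fraction showing readthrough. At 20 hours, the marker count and the brightness of the remaining responders both look normal, so you could start your curve near background without suspecting the plasmid.

1. Without compound, lipofect your construct beside the same plasmid lacking CMV-mCherry. Match plasmid copies and equalize total DNA with promoterless filler.
2. At 20 hours, calculate 100 × GFP-positive live cells / all live cells, with no red gate.
3. If your construct falls short, first try supplying mCherry on a second plasmid. Recovery this way isn't established, so repeat the measurement. Some red cells may also lack the tRNA plasmid.

Choose a format with enough responders for a decrease to be measurable. Then divide the number of green events you want in untreated wells by its measured green fraction, and collect that many live events per well.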